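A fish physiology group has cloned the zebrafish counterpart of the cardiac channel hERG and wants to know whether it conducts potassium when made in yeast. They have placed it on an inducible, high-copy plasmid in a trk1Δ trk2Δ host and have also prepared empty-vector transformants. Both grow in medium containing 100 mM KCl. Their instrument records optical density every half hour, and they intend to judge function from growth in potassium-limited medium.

The design follows from where the cells get their potassium.

Even without Trk1 and Trk2, yeast takes up some by nonspecific routes. As a rough model, write this background influx as bK, where K is the external concentration, and let the channel add cK. Visible growth requires an influx of at least Q.

Empty-vector cells then grow above K₀ = Q/b, and channel-bearing cells grow above K₁ = Q/(b + c). A grow-or-fail test works only between these thresholds, whose ratio is K₀/K₁ = 1 + c/b.

An efficient transporter makes c far larger than b, so the interval reaches down to 1 mM or less. A channel opened by depolarisation should be mostly closed at the estimated yeast potential of around −200 mV. Then c is small and K₁ lies close to K₀. The one dependable place to look is just below K₀. This voltage account is untested, but it fits human hERG, which rescues at about 5–10 mM and looks dead at 1 mM.

To locate the interval for the fish channel:

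1. Prepare the actual inducing medium, buffered to pH 6.0 without potassium, at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. Ammonium, pH and stray potassium can all move K₀.
2. Pregrow both strains with 100 mM KCl, wash thoroughly, and inoculate at OD 0.05.
3. Record for four to five days at room temperature.
4. Obtain each rate μ as the slope of ln(OD − blank) against time.
5. Choose the concentration giving the largest reproducible μ(channel) − μ(vector) while the vector remains nearly flat. Go higher if neither grows, and lower if both do.
6. Confirm similar growth at 100 mM to check for toxicity.

Even for hERG, experience differs between laboratories. The human range is therefore only a starting guess, which the group must check with independent transformants.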